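How can bacteria be sticky and yet fail a test for stickiness? In a standing tube, they must find each other and build clumps heavy enough to sink. Some surface proteins never achieve that, although they make a centrifuged pellet slower to disperse. A test with several requirements reports only the cases that meet them all.

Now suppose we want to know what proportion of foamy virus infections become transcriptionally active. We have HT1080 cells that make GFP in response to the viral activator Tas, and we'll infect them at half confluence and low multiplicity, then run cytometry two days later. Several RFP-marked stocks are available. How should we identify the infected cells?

We need a denominator, and if its signal depends on a later success, the failures will disappear from it. Think of infection as stickiness, and Tas expression as forming a clump that sinks. GFP shows only those successes. So does RFP linked to Tas, and the two colours would agree beautifully, persuading us that nearly every infection is active.

Our equivalent of examining the pellet is RFP under its own constitutive promoter, such as RSV. You might expect half of those red cells to be green. In fact it's about one in ten, with the rest silent or defective. So choose that stock, and measure the red fraction and green share in a pilot. Divide the double positives you want by their product. At 1% red and 10% green, 400 events means collecting 400,000 cells.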